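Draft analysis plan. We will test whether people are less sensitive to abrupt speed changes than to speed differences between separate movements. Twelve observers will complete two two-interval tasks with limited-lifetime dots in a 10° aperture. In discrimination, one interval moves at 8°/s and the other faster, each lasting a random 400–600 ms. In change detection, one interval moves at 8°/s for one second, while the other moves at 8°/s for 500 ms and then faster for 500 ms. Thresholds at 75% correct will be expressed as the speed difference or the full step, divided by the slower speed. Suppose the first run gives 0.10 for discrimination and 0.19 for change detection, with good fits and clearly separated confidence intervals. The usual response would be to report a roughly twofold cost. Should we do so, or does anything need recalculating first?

A ratio so near two makes me wonder first about definitions. If the change were expressed as an excursion about the mean speed and discrimination as a full difference, a factor of two would enter by convention. Here both use the full difference divided by the slower speed, so the thresholds are directly comparable increments of 0.80 and 1.52°/s. Both also come from two-interval tasks at 75% correct, so there is no criterion to convert.

Next I wonder whether the change task carries a built-in statistical penalty. An observer who subtracted the first half from the second in each interval would combine four noisy estimates instead of two, raising the threshold by about 1.4 if the noise were equal and independent. But the task does not require that. The first halves are always 8°/s, and the step always comes at 500 ms. Comparing just the second halves gives 500 ms at 8°/s against 500 ms at a faster speed, essentially the discrimination task. Dividing out 1.4 would therefore assume a strategy and remove part of the cost being measured.

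An observer might instead average over the whole second, halving the effective increment. That would give about the observed ratio, but failing to isolate the faster segment would be an explanation of poor change sensitivity, and would leave the measurement valid.

Could discrimination be unfairly easy? Its durations average 500 ms, matching the faster segment, while the duration jitter and limited dot lifetimes weaken distance cues. The fixed timing and abrupt transition in the change task should, if anything, help observers there. The good fits and clearly separated intervals also make sampling noise an unlikely explanation.

I am confident that nothing needs recalculating. I would report that, under these conditions, thresholds for abrupt speed changes were about 1.9 times those for separate movements, a roughly twofold cost.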